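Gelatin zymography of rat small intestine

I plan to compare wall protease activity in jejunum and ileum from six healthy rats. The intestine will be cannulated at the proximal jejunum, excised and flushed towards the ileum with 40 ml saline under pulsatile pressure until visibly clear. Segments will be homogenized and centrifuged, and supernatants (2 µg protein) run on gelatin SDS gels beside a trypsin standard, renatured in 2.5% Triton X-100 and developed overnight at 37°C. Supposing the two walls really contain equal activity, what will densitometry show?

The obvious expectation is that equal wall activity, loaded at equal protein, will give similar clearing in the jejunal and ileal lanes. Proteases that refold after SDS removal will digest the gelatin and leave pale bands, with any trypsin-like band running near the standard.

The direction of flushing could undo this if it moved pancreatic enzymes from the jejunum into the ileum and left them there. Zymography is sensitive enough to detect small amounts of trypsin, so a substantial deposit would show. However, the rat small intestine holds very roughly 5 to 10 ml, so 40 ml replaces its contents several times and drains from the far end. Jejunal material passes through early and is followed by increasingly clean saline. The ileum also receives these same enzymes continuously in life, so a brief exposure to a diluted wash adds little to what its surface has already met. Some enzyme may remain in the mucus of both segments, but the net effect of the flush is to remove it from each.

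The straightforward expectation holds. Densitometry should show similar total gelatinolytic activity in the two segments, with an ileum-to-jejunum ratio near 1 and ordinary scatter among rats. Run each animal's pair on the same gel, measure background-subtracted bands within the unsaturated range, and compare the six pairs. You should find no consistent excess in the ileum.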